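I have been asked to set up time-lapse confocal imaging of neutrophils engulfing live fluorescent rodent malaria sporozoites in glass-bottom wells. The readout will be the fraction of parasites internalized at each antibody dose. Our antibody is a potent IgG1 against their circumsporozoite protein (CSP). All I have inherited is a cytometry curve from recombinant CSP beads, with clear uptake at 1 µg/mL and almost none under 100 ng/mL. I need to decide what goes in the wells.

Copying the bead doses would probably leave me filming a plateau. Whatever instrument I use, live sporozoites can be engulfed efficiently at antibody levels far too low to register on beads. I will therefore center on low ng/mL, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL alongside an antibody-free well. Support for this range is thin, so my first session will test it. If engulfment is high at every dose relative to that control, I will dilute further. If it is still rising at 125, I will go higher and check viability.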